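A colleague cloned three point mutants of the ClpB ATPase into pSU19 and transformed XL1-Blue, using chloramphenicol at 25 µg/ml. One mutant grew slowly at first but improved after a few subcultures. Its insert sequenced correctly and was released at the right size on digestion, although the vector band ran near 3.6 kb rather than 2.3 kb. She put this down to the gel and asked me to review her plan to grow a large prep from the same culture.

Restart from an unaffected clone, with about 10 µg/ml chloramphenicol in plates and broth from transformation onwards. Check that this stops untransformed cells, and raise it only as far as needed.

The extra 1.3 kb is probably IS10, which XL1-Blue carries. When an insert burdens the cells, even 25 µg/ml can select plasmids with this element about 50 bp before the cat start codon. Its outward-facing promoters are thought to improve resistance. The insert stays intact, so her sequencing could not reveal the change, and further growth at that dose would favour it.

She should repeat the digest beside the starting DNA, using enzymes that do not cut IS10. Bands at both 2.3 and 3.6 kb would indicate a mixture. PCR across the cat promoter, followed by sequencing, will confirm the event if it shows IS10 between 9 bp direct repeats.

Evidence on dose is limited, so she should minimise subculturing and digest the final prep too. Each mutant needs its own check, because one substitution can change susceptibility.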